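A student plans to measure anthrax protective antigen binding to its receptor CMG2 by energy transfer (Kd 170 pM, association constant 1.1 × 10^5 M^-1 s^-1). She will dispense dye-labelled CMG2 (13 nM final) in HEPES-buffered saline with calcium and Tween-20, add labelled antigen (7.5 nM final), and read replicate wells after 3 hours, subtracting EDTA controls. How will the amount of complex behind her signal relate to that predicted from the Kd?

Both proteins are far above the Kd, and CMG2 is in excess. Solving the binding quadratic for 13 nM receptor, 7.5 nM antigen and a Kd of 0.17 nM gives about 7.3 nM complex, or 97% of the antigen.

That prediction assumes equilibrium, so is 3 hours enough for such dilute proteins? Binding starts with a rate constant of 1.1 × 10^5 M^-1 s^-1 × 13 nM, or about 1.4 × 10^-3 s^-1, which puts half the antigen in complex in roughly 10 minutes. It slows as receptor is used, but at least 5.5 nM always remains free, so even the final approach has a half-time under 20 minutes. Three hours allows more than nine such half-times, leaving a shortfall well below 1%.

Calcium supports the metal-dependent interaction, Tween-20 limits losses to the wells, and the EDTA controls supply the unbound background. The complex behind her signal will essentially equal the amount predicted from the Kd, about 7.3 nM.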